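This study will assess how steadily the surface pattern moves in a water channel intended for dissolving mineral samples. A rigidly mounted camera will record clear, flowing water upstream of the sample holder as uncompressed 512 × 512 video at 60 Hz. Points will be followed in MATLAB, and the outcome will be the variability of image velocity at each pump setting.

The view contains no distinct objects. On such water, Kanade-Lucas-Tomasi tracking with its default window and depth produces large false jumps, which would look like unsteadiness, while a 0.25-pixel forward-backward cutoff discards most tracks. A larger window combined with a single pyramid level reduces the jumps but takes longer to compute. An 8-pixel cutoff preserves more tracks and is serviceable, although not demonstrably the best choice. All pump settings will therefore be analyzed in PointTracker with BlockSize [129 129], NumPyramidLevels 1 and MaxBidirectionalError 8.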